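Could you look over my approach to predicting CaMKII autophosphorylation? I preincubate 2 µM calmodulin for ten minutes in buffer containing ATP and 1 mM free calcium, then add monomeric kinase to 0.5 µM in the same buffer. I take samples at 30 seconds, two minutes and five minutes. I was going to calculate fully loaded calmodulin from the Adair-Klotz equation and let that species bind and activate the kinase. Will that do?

Yes, it will. Equilibrium loading can greatly overpredict phosphorylation when calcium is limiting, below roughly 50 µM, and the reaction lasts a few seconds or less. Your calmodulin has already equilibrated with 1 mM free calcium and stays in it. It can hold only 8 µM calcium in total, so the supply is ample and partly loaded forms are minor.

1. Calculate the fully loaded fraction as f = K1K2K3K4c⁴/(1 + K1c + K1K2c² + K1K2K3c³ + K1K2K3K4c⁴). Here c is free calcium, and K1 through K4 are stepwise macroscopic association constants appropriate to your salt, magnesium and temperature. Expect f to be close to one.

2. Set the available fully loaded calmodulin, M, to f times 2 µM.

3. Find the concentration of calmodulin-bound kinase from B = [S − √(S² − 4MT)]/2, where T is total kinase and S = M + T + Kd. Use the Kd for fully loaded calmodulin. With a value in the tens of nanomolar, nearly all your kinase will be occupied.

4. Let occupied subunits pair reversibly and phosphorylate within each pair at about 1 per second, adjusted for your conditions. Allow phosphorylated subunits to act as partners too, and track the decline of unphosphorylated kinase. Integrate to 30, 120 and 300 seconds.

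5. Repeat the calculation over a plausible range of pairing affinities. Monomers have to find each other in solution, so this is likely to be your largest uncertainty. Report the spread with the prediction.

6. Confirm that phosphorylated kinase never exceeds 0.5 µM and that ATP remains in excess, then overlay your measurements. If they disagree, examine pairing affinity and the active fraction of your enzyme first.

You can go ahead with the calculation you proposed, without modeling the lobes separately.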